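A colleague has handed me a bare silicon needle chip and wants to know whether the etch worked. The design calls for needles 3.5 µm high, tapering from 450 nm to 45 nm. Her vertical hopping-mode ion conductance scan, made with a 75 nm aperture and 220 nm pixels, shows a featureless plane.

A perfect etch could give this image too. The tips are too small to sample reliably, and walls about 3° from vertical barely impede current, so the pipette may reach its setpoint only at the substrate. The needles would vanish instead of looking wider.

I will tilt the pipette and hopping axis to about 33° above the chip so that it faces the walls, and use 8 µm hops to exceed height/sin 33°. Since the evidence for this effect is slim, I will test those settings on a known array before judging hers.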